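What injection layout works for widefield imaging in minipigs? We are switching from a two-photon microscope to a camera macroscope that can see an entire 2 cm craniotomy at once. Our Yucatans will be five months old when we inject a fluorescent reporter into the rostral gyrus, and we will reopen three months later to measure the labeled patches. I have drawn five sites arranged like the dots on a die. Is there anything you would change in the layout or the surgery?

Put all five sites in the medial half of the opening. Your pattern assumes that the hole will frame the same cortex three months later. At this age, however, the skull thickens and remodels while the brain grows little and tilts relative to it. Expect lateral cortex to end up under bone and medial cortex to remain in view. A wider camera field cannot help with that.

1. Protect the cortex, since healing dura sticks to it and tears it on removal. Make room by tilting the table 30–45 degrees head-up and lowering end-tidal CO2 to 33–35 mmHg. Slide a flat, clear silicone (PDMS) disk 5–10 mm under the dural edges and glue it to the dura. Loose disks wander, sutures tear through, and absorbable collagen is no substitute.

2. Inject through the disk, spacing the medial sites front to back. Avoid the sagittal sinus and its veins, and leave clearance for your optics. If the target is fixed, place the hole so that the target lies medially within it. Map the sites against the vessels and record their distances from the rim.

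3. Line the hole with a rigid polypropylene ring to limit ingrowth. Keep it separate from the disk so that insertion stays gentle. Close the skin over everything, because pigs rub their heads.

4. On reopening, match the vessels and image the most medial sites first. Before calling a missing patch an expression failure, follow its vessels to the rim, extend the hole laterally, resecure the disk and check fluorescence.

5. If the entire field is opaque, look for a new membrane under the disk. Remove it and replace the disk.

The placement advice rests on limited qualitative experience in young castrated males, with no established safe margin. Remeasure the rim distances at reopening to confirm the direction and set your next offset.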